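Brief formalin fixation serves to firm a rat's eye so that its layers can be separated for drug measurement. Analysts fear that it will leach the drug, but pigmented eyes lose little, for unknown reasons, and dissecting fresh contaminates the retina with pigment.

Protein chemists similarly distrust the bond joining ubiquitin to cysteine. Yet with plentiful material and no reducing agent, enough withstands boiling and digestion for mass spectrometry to locate it. In both fields, presumed destruction discourages a workable measurement.

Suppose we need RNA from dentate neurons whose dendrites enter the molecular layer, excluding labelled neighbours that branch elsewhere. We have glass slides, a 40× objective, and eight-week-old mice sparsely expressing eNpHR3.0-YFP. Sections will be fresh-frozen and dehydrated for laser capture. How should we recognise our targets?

Dehydration corresponds to the fixing and boiling, and YFP to the supposedly doomed analyte. A nuclear reporter, like fresh dissection, looks prudent but yields a mixed sample, since it hides where dendrites go.

Use the existing label, because direct fusions to multipass membrane proteins are known to retain the cell's outline. Air-dry 10–12 µm sections for five minutes, pass them through 75%, 95% and 100% ethanol for 30 seconds apiece and xylene for one minute, and capture promptly. This drying erases soluble reporters. When somata alone matter, pilot existing tdTomato or EGFP, embedded fresh and kept frozen until rapid dehydration, but for following dendrites, stay with eNpHR3.0-YFP.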